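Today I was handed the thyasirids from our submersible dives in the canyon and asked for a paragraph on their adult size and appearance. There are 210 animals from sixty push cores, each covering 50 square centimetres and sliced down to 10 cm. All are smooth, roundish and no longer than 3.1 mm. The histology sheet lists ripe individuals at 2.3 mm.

A core can only reveal animals living within its width and depth, and mine all have the same dimensions. Together they cover 0.3 square metres. Using 3/area, the 95% upper limit for unseen large animals is about ten per square metre, and looser if they cluster. Below 10 cm I know nothing. The histology cannot rescue me, since growth and shape change can continue after breeding starts.

My priority is therefore to borrow mud-filled trawl samples from this canyon and check the bigger thyasirids, whatever their labels say. I will compare prodissoconchs to establish identity, then tabulate lengths against gear, depth reached and area. I will also plot proportions against length, watch for a deepening sulcus, and request deeper slices next cruise.

Meanwhile I will write that examined shells reach 3.1 mm and are ripe at 2.3 mm, with final size and form unconfirmed because push cores could miss larger individuals. Evidence for such misses is slim, and matching sizes in those trawls would reassure me.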